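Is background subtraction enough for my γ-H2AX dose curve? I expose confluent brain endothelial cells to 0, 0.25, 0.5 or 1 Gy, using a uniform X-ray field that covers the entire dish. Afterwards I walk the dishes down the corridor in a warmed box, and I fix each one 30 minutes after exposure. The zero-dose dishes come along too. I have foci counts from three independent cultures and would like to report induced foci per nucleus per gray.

Yes, the standard analysis suits this experiment. Carrying dishes becomes a concern when you irradiate part of a monolayer and measure damage in the unexposed remainder. That damage seems to depend on a relay between cells, which movement may weaken by dispersing local messengers. Your field covers the entire dish, so every scored nucleus received the dose directly, and there is no unexposed region waiting for a relayed signal. The walk calls for no special correction.

Calculate mean foci per nucleus for each dish, then subtract the zero-dose mean from the same culture. Plot that excess against dose and fit a slope over the linear range. Do this separately for each culture and report the mean slope with its uncertainty, treating cultures as your replicates.

Use identical imaging settings and thresholds throughout, and inspect the highest dose for overlapping foci, which can flatten the curve. State the 30-minute fixation time with your result, because counts change as repair proceeds.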